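A hasty reader takes an empty site on a microscope map of influenza antigen to mean that vaccination boosted no antibodies there. But antibodies that prefer an older strain may grip this antigen weakly, and their single-armed fragments possibly fall off during purification.

Similarly, macrophages detached by prolonged warm digestion show less of the surface marker CD11b, probably because the enzymes clip it. In each case, preparation seems to remove something before anyone counts it.

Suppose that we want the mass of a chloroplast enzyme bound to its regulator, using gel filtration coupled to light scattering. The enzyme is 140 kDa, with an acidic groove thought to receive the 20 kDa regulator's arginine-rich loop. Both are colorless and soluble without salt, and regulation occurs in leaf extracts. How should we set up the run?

The detector sees only what survives the journey, and fragile attachments survive least well.

| Case | Vulnerable part | Treatment | False reading |
|---|---|---|---|
| Antibodies | Weak grip | Purification | No boost |
| Macrophages | Exposed marker | Digestion | Little marker |
| Enzyme | Charged contact | Salt and separation | Too few regulators |

We should therefore suspect that the mass will read low. Nothing is cut here, so the remedy is to strengthen the attraction by removing the ions that screen it.

How far to go cannot be reasoned from the parallels. Some functional, charge-driven complexes may need 5 mM NaCl and largely dissociate at 10 mM. The evidence is one pair, so test yours, starting well below the conventional 50 mM. Dialyze and run in 20 mM HEPES, 5 mM NaCl, pH 7.2, then try 10, 20 and 50 mM. Tolerate losing free regulator to the resin, and verify co-elution on gels. Because low salt can promote stray binding, compare the mass with native mass spectrometry near 5 mM ammonium acetate.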